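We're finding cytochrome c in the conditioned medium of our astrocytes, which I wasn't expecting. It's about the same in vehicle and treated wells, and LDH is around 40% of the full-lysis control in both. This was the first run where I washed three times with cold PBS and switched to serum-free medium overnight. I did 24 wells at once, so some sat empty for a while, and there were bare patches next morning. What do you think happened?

Most likely the wash damaged the cells. Bare patches and 40% LDH in both groups suggest that drying and cold PBS killed or stripped them, spilling cytochrome c. Serum withdrawal may have contributed, but astrocytes usually tolerate it overnight. I wouldn't read a treatment effect from this run.

Next time, handle three or four wells at once, wash once or twice with warm medium or HBSS containing calcium and magnesium, and refill immediately down the wall. Spin the collected medium at 300 × g for five minutes, then 2,000 × g for ten, before freezing.

First compare unwashed wells with gently washed wells, with and without serum, using matched LDH blanks. Aim for under about 10% release. If only serum-free wells suffer, step the serum down gradually or add N-2 supplement.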